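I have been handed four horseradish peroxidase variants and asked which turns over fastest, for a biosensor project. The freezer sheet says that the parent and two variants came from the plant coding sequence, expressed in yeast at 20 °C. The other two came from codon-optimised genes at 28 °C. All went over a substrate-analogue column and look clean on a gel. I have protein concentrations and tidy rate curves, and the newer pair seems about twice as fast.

My two apparent winners are also the two with different genes and a different expression temperature. Peroxidase needs disulphides, calcium and haem, so I cannot assume equal quality. With difficult folders, codons and temperature alone can move apparent kcat severalfold. Sticking to the column does not prove full activity, and my protein assay counts sluggish molecules too.

So I need to put all four mutations into the parent's gene first. I'll purify the parent from both temperatures, pick the one with more activity per milligram, and make everything there with one strain and protocol, scaling up where needed. I want independent batches to see the real scatter, and Vmax divided by active sites if I can measure them. If my curves barely saturate, I'll lean on kcat/Km. Then I'll remake the winner and parent at the other temperature and see whether the ratio holds.

This worry rests on a single protease, so peroxidase may prove indifferent. Until I know, my table says "apparent constants, mutation confounded with expression conditions".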